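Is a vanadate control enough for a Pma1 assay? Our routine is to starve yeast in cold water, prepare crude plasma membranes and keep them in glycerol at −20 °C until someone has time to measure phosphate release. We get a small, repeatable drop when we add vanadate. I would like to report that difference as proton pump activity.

That difference could be entirely background from other ATPases. Glucose starvation removes roughly 80% of Pma1 activity, and frozen storage roughly half, despite glycerol. Combined, they can make it undetectable.

Prepare membranes from unstarved cells and assay them that day. Run uninhibited, 400 µM vanadate and 40 µM oligomycin wells, then subtract the oligomycin-sensitive rate from the vanadate-sensitive rate. This requires that your transporters are not oligomycin-resistant variants. Report a remainder within replicate scatter as undetectable. The loss estimates have narrow support, so check a preparation of yours before and after freezing.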